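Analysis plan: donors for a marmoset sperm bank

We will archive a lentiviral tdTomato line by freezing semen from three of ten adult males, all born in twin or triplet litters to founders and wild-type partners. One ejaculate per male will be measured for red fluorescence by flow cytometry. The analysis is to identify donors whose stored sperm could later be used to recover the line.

Eligibility will rest on DNA. In EGFP marmosets, around a third of the sperm from a non-carrier with a transgenic littermate can pass a carefully drawn fluorescence gate, exceeding the score of a founder who transmits. Whether tdTomato behaves alike is unsettled, so we will adopt the EGFP procedure as our starting point and tabulate disagreements between fluorescence and PCR.

The primary outcome is transgene PCR on sperm DNA from the measured ejaculate. Each run will include a host gene, wild-type DNA and dilutions of carrier DNA.

Confirmation will use skin fibroblasts that have been cultured, frozen, thawed and grown for at least 5 further days, with beta-actin as the PCR control. Blood and untreated skin are unsuitable because littermates' cells routinely make both positive in non-carriers.

Flow gates will be set on two or three wild-type males without transgenic littermates, and percentages will be descriptive only. Males with red but PCR-negative sperm will be classed as probable non-carriers. We will bank only donors positive in both sperm and treated fibroblasts.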